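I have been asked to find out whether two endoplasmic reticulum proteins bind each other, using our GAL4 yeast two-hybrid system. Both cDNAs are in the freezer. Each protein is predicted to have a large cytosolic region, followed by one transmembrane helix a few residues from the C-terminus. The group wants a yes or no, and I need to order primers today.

The usual design keeps only the soluble regions, because the reporters are nuclear. Its flaw is that the anchor region may form the binding surface or position the partners, so removing it can erase a real interaction. Tail-anchored proteins can give selective GAL4 signals while intact.

My primary constructs will therefore be full length, through the native stop codon, with the GAL4 domains at the N-terminus and each protein as both bait and prey. One extra reverse primer per gene gives me matching versions ending just before the helix. I will test both intact, each singly truncated and both truncated, in both orientations, on histidine and adenine selection.

Besides empty vectors, I need an unrelated tail-anchored ER protein, since soluble controls cannot reveal sticky helices. If only intact pairs grow, the controls are negative and the deletions are expressed, the signal requires the anchor region. The evidence comes mainly from one plant protein family, so my own comparison must decide. Positives go to co-localization and reciprocal co-immunoprecipitation, and a blank result goes to split-ubiquitin.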